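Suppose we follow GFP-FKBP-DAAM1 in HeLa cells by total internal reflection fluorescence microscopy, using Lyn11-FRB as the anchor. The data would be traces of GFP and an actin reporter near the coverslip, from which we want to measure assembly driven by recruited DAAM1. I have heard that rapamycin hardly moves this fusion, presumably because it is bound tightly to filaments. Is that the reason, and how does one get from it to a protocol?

The fusion does barely move in an hour of rapamycin, and intact actin is what restricts it. Filament binding is only one possible mechanism, since the network might instead obstruct the bulky protein or cover its tag. The protocol can be derived without choosing among these.

Begin with what raises the GFP signal. A molecule has to reach the basal membrane and be captured by FRB through rapamycin. Free FKBP does this within minutes, so the drug and anchor are adequate. Most DAAM1 is mobile by photobleaching even with actin intact, which means mobility cannot stand in for a direct measurement of arrival.

Next consider the actin signal. Its response depends both on how much DAAM1 arrives and on how active it is there. When very little arrives, an active formin and an inactive one can give the same flat trace. Waiting about a day may improve delivery, but appears toxic.

Depolymerizing the network lets DAAM1 spread and be captured. Therefore, add 500 nM latrunculin A together with 1 µM rapamycin. Expect clear membrane enrichment, although some fusion may remain in the cytoplasm.

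Assembly can only be measured once the latrunculin is gone. One workable moment to remove it is when actin has shrunk to small foci and DAAM1 is at the membrane, usually after 15–20 minutes. The foci persist for only about five minutes in rapamycin, so take frequent frames, including widefield views of the interior. Wash into latrunculin-free medium containing 1 µM rapamycin and record at once.

Finally, the resulting trace contains ordinary recovery as well as the effect of recruitment. Cells given the same pulse and washout without rapamycin rebuild a cytoplasmic network, whereas recruited cells gain membrane actin and lose it centrally. Run both conditions, and take the difference between their traces as the effect of recruiting DAAM1.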